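A worm microscopist would assume that near-boiling water ruins fluorescent proteins. Yet I read that a brief dip clears most of the gut's background glow, for unknown reasons, while reporters anchored in membranes generally stay bright. Soluble ones fare badly.

Protein chemists have a similar surprise. Collagenase cuts collagen IV into pieces that routine mass spectrometry searches miss, but it remains among the strongest signals from digested basement membranes, probably because its ends resist the enzyme. In both cases, a measurement outlasts a treatment that sounds fatal to it.

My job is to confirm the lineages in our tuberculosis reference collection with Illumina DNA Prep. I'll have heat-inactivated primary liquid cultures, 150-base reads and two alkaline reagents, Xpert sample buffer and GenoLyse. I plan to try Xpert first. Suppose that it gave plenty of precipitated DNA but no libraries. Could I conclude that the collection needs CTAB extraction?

I would be condemning a whole class of treatments for the damage I imagine them doing. But a method needs only enough of the feature it reads, and what remains varies from case to case. Alkali is my hot water or collagenase, and the double-stranded DNA needed for tagmentation is my signal. Generalising from one failure could commit me to over eight hours per extraction batch for nothing. Unlike the microscopist, I have no anchoring rule to pick survivors, so I must test by reagent.

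I could conclude only that the Xpert route fails, as it is known to do even at high yield. GenoLyse can match CTAB in mapping and depth, although nobody has established why. I'll pilot it with ten minutes at 95°C, precipitate the cleared lysate with sodium acetate and ethanol, and clean with an equal volume of AMPure XP beads. I'll screen by PCR for a roughly 600 bp mycobacterial target, which flags the Xpert failure, then decide on the libraries and reads.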